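Reserpine is used to reveal bacterial drug pumps: block them, and an antibiotic works better. At the customary dose, however, reserpine itself slows the growth of Mycoplasma hyopneumoniae, which can suggest pumping where there is none.

Pyridine is used to wash heme off yeast, to measure how much they have chemically reduced. At the usual strength it inflates the reading, probably because injured cells leak reducing substances. In both assays, a helper reagent creates the appearance of the effect being sought.

**Exercise**

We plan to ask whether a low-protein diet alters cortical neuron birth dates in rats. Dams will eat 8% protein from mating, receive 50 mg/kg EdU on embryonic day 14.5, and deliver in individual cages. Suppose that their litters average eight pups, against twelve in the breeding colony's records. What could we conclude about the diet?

**Solution**

Only one side of this comparison receives the measuring reagent, so any injury it does will be credited to the treatment. EdU corresponds to reserpine or pyridine, and the embryos to the microbes. The diet could therefore look more harmful than it is, and these counts cannot establish that it affects litter size.

One EdU injection exceeding about 25 mg/kg can itself leave rats with smaller litters, probably through toxicity to dividing cells. Colony averages may then overstate the expected yield, and adding dams would preserve the bias. Lower the dose to between 10 and 25 mg/kg, which largely spares litters while labelling neurons clearly, and inject normally fed controls identically.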